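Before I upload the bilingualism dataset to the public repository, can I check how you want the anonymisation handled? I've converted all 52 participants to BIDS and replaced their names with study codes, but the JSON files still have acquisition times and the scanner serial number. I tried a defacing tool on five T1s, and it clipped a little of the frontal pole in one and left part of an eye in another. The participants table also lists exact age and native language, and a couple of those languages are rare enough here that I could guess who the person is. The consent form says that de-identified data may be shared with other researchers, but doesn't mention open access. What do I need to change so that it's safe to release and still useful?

Hold off on the public upload, because that consent doesn't clearly cover open access. Ask the ethics committee and data protection officer for a written decision. I'd plan on controlled access with a data use agreement, or re-consent people if it must be open.

Meanwhile, make these changes on a copy:

- Remove acquisition dates and times, serial numbers, station names and UIDs from the JSON files, and check the scans.tsv files and NIfTI header text. Keep RepetitionTime, EchoTime, SliceTiming and phase-encoding fields, which analyses need.

- Try another defacer, such as PyDeface or mideface, starting with the two failures. Inspect all 52 as 3D renders and with a brain mask overlaid, adjusting any that leave eyes or clip cortex. For stubborn cases, share a generously masked, skull-stripped image. Deface any other structural scans too.

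- Put ages in five-year bands and pool rare languages into broader groups or "other". Aim for at least five people per combination of age, sex and language. Keep proficiency and age of acquisition where they don't single anyone out, and offer exact values only under the agreement.

- Assign fresh random IDs, store the key separately, and leave out DICOMs and conversion logs.

Finally, run the BIDS validator, search the whole folder for names and dates, and have a colleague try to spot someone from the table.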